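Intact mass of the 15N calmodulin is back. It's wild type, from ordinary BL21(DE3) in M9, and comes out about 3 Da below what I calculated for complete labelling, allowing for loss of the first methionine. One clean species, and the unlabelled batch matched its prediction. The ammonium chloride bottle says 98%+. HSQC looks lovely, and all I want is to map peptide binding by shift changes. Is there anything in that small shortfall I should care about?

No, that shortfall is just what your ammonium chloride predicts. Calmodulin has roughly 190 nitrogens, each adding about 1 Da when labelled, so 98% enrichment would leave you nearly 4 Da below the fully labelled mass. Your 3 Da corresponds to about 98.4%, and the unlabelled batch matching its prediction supports that reading. The few 14N amides are simply invisible in the HSQC, costing under 2% of the signal without moving any peaks, so go ahead with this batch.

A few things matter more for the titration:

- Keep the calcium state fixed. For calcium-loaded calmodulin, about 5 mM CaCl2 in a non-phosphate buffer works well in both protein and peptide solutions.
- Match the pH of the peptide stock, because residual TFA can cause shifts that look like binding.
- With around 100 µM protein, try 0, 0.25, 0.5, 0.75, 1, 1.5 and 2 equivalents, extending if peaks are still changing.

Many calmodulin peptides bind in slow exchange, so free peaks may fade while bound ones appear elsewhere. In that case, map by intensity loss or assign the bound state.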